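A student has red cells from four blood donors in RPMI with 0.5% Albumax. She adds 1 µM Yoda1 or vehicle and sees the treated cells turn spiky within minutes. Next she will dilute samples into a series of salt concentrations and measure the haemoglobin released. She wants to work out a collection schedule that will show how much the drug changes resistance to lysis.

Drier cells tolerate more swelling, so their half-lysis tonicity, C50, falls. Water leaves only when potassium loss exceeds sodium gain, whatever the cell's shape. Potassium escapes through calcium-activated Gardos channels, so RPMI's 0.42 mM calcium plausibly slows drying, although this explanation is unproven.

Expect overlapping curves through 3 hours and separation near 6, against 30 minutes in saline with 2 mM calcium. Therefore calculate C50(treated) − C50(vehicle) at 0.5, 3, 6 and 24 hours, with that saline treatment as the positive control. Evidence is sparse, so pilot the onset.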